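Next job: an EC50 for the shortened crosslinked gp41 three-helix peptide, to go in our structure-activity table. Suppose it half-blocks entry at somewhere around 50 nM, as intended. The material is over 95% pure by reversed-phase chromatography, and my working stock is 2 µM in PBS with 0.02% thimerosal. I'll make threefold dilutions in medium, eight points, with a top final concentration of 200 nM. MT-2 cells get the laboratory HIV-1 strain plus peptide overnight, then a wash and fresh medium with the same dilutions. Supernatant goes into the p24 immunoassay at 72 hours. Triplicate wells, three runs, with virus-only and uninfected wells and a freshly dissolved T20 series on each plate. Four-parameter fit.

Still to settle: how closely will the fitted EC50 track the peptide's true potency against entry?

Poorly: the fitted EC50 will probably be well below 50 nM and mostly reflect thimerosal toxicity. Could dying cells really explain a fall in p24? The stock contains about 500 µM thimerosal, so the top well gets 50 µM and the 50 nM point about 12 µM. Roughly low micromolar levels kill T-cell lines over three days, so p24 should collapse at just a few nanomolar peptide. The preservative dilutes in step with the peptide, giving a convincing curve, and neither fresh T20 nor untreated wells will expose it. I'll make a preservative-free stock, then run the series with parallel viability measurements on uninfected cells before entering a value.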